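When does an experiment begin, from the cell's point of view? For cultured neurons, it begins as the recording pipette approaches. Fluid pressure and contact start a spreading calcium signal, and the neighbours it reaches fire too easily for the next few minutes.

For yeast unable to make the protective sugar trehalose, even dilution for counting is an experiment. Ordinary buffered saline kills some, probably osmotically, so colonies underreport the living cells. In both cases, the method delivers a treatment of its own.

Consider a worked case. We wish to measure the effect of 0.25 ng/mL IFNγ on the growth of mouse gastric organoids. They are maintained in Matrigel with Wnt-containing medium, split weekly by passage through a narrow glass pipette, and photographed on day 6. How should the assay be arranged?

The assay starts with forceful handling, whose effects can be confused with the response under study. Splitting may briefly alter the fragments, as the pipette alters neurons, and cause losses that, like the yeast's, are charged to something else. IFNγ would then seem falsely inhibitory.

This happens in mouse small-intestinal organoids, where 0.25 ng/mL lowers establishment immediately after disruption but not after 90 minutes. For stomach it remains a suspicion.

Divide one suspension among immediate, 90-minute and 24-hour starts, each with a vehicle control, keeping the waiting wells cytokine-free. Limit exposure to four days, since five can deplete intestinal stem cells. Calculate viable organoids per fragment seeded, and adopt a delay at which treatment matches vehicle before comparing areas. If none qualifies, extend recovery or reduce the dose.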